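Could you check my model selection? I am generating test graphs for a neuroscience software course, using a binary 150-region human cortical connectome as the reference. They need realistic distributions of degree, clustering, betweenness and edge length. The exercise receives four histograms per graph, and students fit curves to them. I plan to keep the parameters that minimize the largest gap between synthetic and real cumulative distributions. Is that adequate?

Yes, it is. That score, max(KS), misleads when people infer correct hubs or long-range connections from it, because it penalizes misplaced short edges more than the long ones that shift hubs. Your exercise receives only histograms, so nothing depends on which regions are joined. Distributional agreement is exactly what you need.

Generate several graphs per parameter setting, compute the four KS distances for each, and take their maximum. Choose the setting with the lowest average and export its histograms. You have no need to measure long-edge recovery.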